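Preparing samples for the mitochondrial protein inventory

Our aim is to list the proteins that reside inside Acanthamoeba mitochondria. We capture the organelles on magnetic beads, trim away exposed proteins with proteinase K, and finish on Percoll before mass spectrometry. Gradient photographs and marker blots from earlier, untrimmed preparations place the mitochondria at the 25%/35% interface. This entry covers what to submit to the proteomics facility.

Expect the trimmed mitochondria one step deeper, at 35%/50%. Digestion probably frees them from light membranes that held them up. Sampling the old position could fill the inventory with contaminants.

1. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% isotonic Percoll. The densest layer catches the sinking organelles.
2. Wash out inhibitors, which would block trimming, and save an undigested portion as your position reference.
3. Digest for 10 minutes at room temperature, using a dose that spares intermembrane-space proteins. Chill, add PMSF to 0.5 mM and wash to prevent further cleavage.
4. Spin both portions at 42,000 g for 60 minutes at 4 °C in swinging buckets, so their positions are comparable.
5. Draw each interface separately through the tube wall to avoid carrying lighter material down.
6. Blot for mitochondrial and contaminant markers and check protease protection, because depth proves neither purity nor damage.
7. Wash and submit the fraction those checks support. The shift is documented in only one strain, so your own gradients have the final word.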